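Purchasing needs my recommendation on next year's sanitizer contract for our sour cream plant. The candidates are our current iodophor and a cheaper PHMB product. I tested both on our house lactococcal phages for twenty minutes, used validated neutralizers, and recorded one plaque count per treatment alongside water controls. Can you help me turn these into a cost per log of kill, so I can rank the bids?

First, retest the PHMB across contact times and dilutions to see whether it has a usable log reduction. It can cluster live phages so that many score as one plaque, which would flatter its bid despite proper neutralization. The ordinary calculation is adequate for iodophor.

In three independent runs with 1% whey and water controls, neutralize samples at 0, 2, 10, 20 and 30 minutes. Plate tenfold dilutions beyond the expected last plaques and calculate their titers individually. Look for counts that depart from tenfold steps beyond counting error, and for titers rebounding beyond control variation.

If either recurs, leave PHMB's cost per log blank and explain that suspected aggregation prevents quantification. Take the highest well-supported titer from twenty minutes onward as minimum survival. If that exceeds 0.01% of the control, the product misses four logs at any price.

If neither occurs, log₁₀(control ÷ treated) still establishes only plaque reduction, since clusters can be stable. Few products have been examined, so request electron microscopy of treated and untreated phage, looking for broken particles, before switching.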